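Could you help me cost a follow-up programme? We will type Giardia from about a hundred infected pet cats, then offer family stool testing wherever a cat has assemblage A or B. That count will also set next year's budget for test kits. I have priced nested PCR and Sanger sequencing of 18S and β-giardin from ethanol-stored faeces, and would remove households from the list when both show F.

Your kit estimate depends on a count that this design is liable to leave too low. Some cats with clear F at those two targets give B when glutamate dehydrogenase (GDH) is sequenced, and you would be removing their families from the list.

Price three assays for all hundred cats, which makes three hundred locus tests before controls and repeats. Allow for only around twenty GDH products to sequence. That modest return is worth buying, as it can identify eligible homes that neither other target finds. Set money aside to retest conflicting samples alongside blanks.

For eligibility, I suggest accepting A or B at any locus. Multiply the number of qualifying households by the average kits per household to obtain your baseline order. The number of homes with a carrier cat may be higher still, because a failed GDH reaction is uninformative and a successful one can also miss B. Tell the remaining families that neither type was detected, without giving an all-clear.

Fund GDH for every cat, and present the resulting household count as a floor in your budget.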